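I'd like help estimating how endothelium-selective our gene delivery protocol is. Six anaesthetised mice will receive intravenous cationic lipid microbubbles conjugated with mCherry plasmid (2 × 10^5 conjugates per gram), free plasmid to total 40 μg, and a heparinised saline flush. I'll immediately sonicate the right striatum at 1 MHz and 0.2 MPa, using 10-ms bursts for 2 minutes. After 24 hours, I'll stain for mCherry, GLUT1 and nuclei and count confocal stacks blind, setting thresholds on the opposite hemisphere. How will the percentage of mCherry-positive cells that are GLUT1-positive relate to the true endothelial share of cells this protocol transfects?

Your percentage should be a good estimate of the endothelial share of cells detectably expressing the plasmid in the sonicated striatum at 24 hours.

GLUT1 is abundant throughout brain microvascular endothelium, including capillaries, so few transfected endothelial cells should go unrecognised. Astrocytes express it too, but stain much more weakly than vessels. The opposite hemisphere gives you both the normal vascular GLUT1 intensity and the background for mCherry, and blind counting keeps expectations out of borderline calls.

The main thing to weigh is that pericytes and astrocyte endfeet lie against the endothelium, so their mCherry could be credited to a vessel. To inflate the result much, that would have to happen routinely, as it might in flattened images. You have confocal stacks and a nuclear stain, and untargeted mCherry fills the cell body, so you can assign each red cell by its nucleus. Pericyte bodies sit outside the GLUT1 outline, and transfected astrocytes have recognisable branching cell bodies. The occasional ambiguous cell should have little effect. Any cells transfected by the free plasmid properly belong in your denominator, since it is part of the protocol.

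For each mouse, divide double-positive cells by all mCherry-positive cells in fields spread across the focal region, then report the mean and confidence interval across the six animals.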